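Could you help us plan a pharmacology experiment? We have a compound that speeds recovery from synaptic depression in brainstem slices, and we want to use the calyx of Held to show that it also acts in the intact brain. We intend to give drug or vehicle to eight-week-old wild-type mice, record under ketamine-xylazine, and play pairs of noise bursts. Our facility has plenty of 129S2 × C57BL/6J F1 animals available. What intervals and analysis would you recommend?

Change the mice first, and order pure C57BL/6J of the same age. Your F1 animals have roughly twice the spontaneous firing, which probably keeps their calyces depressed even in silence. Sound adds so little depression that you would have almost no recovery for the drug to accelerate.

After confirming hearing with brainstem responses, present two 400 ms broadband bursts at 80 dB SPL, separated by 40–1280 ms, in 4 s sweeps. Track the EPSP's maximum rate of rise relative to its pre-sound value. Read depression from the first burst's last 50 ms, and fit recovery from the start of the second burst across intervals.

Record spontaneous activity in every neuron and analyze those below 20 Hz separately. They give the clearest signal, but expect them to be half your cells at best. Also compare spontaneous and evoked rates between treatments, because a compound that simply raises background firing can appear to protect against depression.

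The strain recommendation has limited evidence behind it, so begin with vehicle animals. Look for about 40% depression in quiet cells and a recovery time constant around 200 ms.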